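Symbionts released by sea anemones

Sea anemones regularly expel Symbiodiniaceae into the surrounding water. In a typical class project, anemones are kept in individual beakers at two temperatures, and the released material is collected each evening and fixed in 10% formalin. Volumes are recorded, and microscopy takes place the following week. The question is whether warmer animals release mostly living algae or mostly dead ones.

The preserved material can be scored with trypan blue. Although fixation kills the algae, those alive on entering 10% formalin are reported to go on excluding this dye during brief exposure. Those that died beforehand take it up. Judging by appearance alone discards that distinction and probably inflates viability, since a dead alga may remain round and whole.

Begin with reference material, because the evidence for this behavior is limited. Isolate symbionts from fresh anemone tissue and kill half with heat. Fix both portions, along with known mixtures, and give them the same storage and handling as the samples. Healthy cells should remain brown, heated cells should become blue, and mixtures should read close to their prepared ratios. Use them to tune homogenization and staining. If they cannot be distinguished, report intactness only.

Disperse each sample with about five seconds of homogenization, containing the fumes. Filter it through 120 µm nylon mesh followed by 20 µm mesh. Combine three volumes of filtrate with two of 0.4% trypan blue and leave it for five minutes, keeping this interval constant.

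Perform eight hemocytometer counts using brightfield and a 20× objective. Recognize symbionts as spheres roughly 6–12 µm across with visible organelles and a conspicuous pyrenoid or accumulation body, and verify them at greater magnification. Shape establishes identity, and color establishes condition.

The fraction alive at fixation is the golden-brown count divided by the sum of brown and blue counts. To obtain live density, multiply the brown concentration by the combined dilution from fixative and dye. Compare temperatures using anemones as replicates. Samples lacking cells enter density averages as zeros but supply no fraction.

Exclusion of dye is not proof of growth, which must be tested in unfixed material. Nor should the procedure be assumed to suit other algae, other fixatives or prolonged storage.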